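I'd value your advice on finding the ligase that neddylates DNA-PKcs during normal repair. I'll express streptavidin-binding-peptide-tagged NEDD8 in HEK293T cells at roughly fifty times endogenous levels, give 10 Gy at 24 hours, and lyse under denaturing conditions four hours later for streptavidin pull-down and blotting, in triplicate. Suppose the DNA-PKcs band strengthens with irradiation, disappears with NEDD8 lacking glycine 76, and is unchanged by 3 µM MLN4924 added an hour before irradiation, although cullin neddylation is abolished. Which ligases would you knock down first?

The glycine 76 dependence and denaturing lysis suggest that tagged NEDD8 is covalently attached through its C terminus. They don't tell us which enzymes put it there, and the MLN4924 result is awkward. Canonical neddylation starts with the NEDD8-activating enzyme, and the loss of cullin neddylation shows that you have blocked it. Yet the DNA-PKcs band is untouched.

Could it be a stable conjugate made before the drug went in? That might explain a basal band, but the increase follows irradiation, when the enzyme was already inhibited. Something else is probably activating the NEDD8.

At fifty times endogenous levels, the obvious candidate is the ubiquitin E1, UBA1. It normally discriminates well against NEDD8, but a large excess of free NEDD8 over free ubiquitin lets it enter the ubiquitin pathway and end up on ubiquitin substrates. That route also needs glycine 76 and is insensitive to MLN4924. Damage-induced ubiquitylation of DNA-PKcs would then explain the response to irradiation. A knockdown screen could give you a convincing hit that is simply a ubiquitin ligase using the wrong modifier.

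To check, I'd add the UBA1 inhibitor TAK-243 shortly before irradiation, alongside MLN4924. I'd expect it to remove the induced band, although it also disrupts ubiquitin-dependent damage signalling, so that alone isn't decisive. The more important experiment is to immunoprecipitate DNA-PKcs from denatured, diluted lysates of untransfected cells and blot for endogenous NEDD8, with and without irradiation and MLN4924. Tagging NEDD8 at its own locus would also work. DNA-PKcs could still be neddylated normally, with that signal hidden under the artefact.

I wouldn't knock down any ligases yet. This band most likely reflects overexpression, and a screen becomes worthwhile once you see an MLN4924-sensitive modification at endogenous NEDD8 levels.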